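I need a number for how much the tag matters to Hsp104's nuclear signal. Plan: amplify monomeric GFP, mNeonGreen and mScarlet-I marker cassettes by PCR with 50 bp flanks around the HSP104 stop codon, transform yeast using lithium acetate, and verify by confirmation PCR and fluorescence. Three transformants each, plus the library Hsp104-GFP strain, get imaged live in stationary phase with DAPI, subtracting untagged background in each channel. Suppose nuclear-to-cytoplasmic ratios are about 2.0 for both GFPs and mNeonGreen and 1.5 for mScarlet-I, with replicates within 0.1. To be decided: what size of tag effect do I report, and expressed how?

A PCR error could alter a fusion, but it would have to affect all three independent mScarlet-I transformants similarly. Their agreement makes that unlikely, and the match between new and library GFP strains supports the construction method.

The mScarlet-I strain also differs in imaging channel. Brightness and detector gain cancel within each ratio, whereas blur and background do not. Red emission gives roughly 15% broader blur, which should only modestly reduce contrast for a nucleus about 2 μm across, well short of halving its excess signal. DAPI leakage would have to supply a quarter of the green nuclear signal after subtraction, which is unlikely against abundant stationary-phase Hsp104 with identically stained controls.

Red protein can also remain fluorescent in vacuoles, but it would have to inflate the cytoplasmic reading by a third. That should be visible, and is avoided by excluding vacuoles from cytoplasmic regions.

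The result to report is a nuclear-to-cytoplasmic ratio about 25% lower with mScarlet-I, 1.5 versus 2.0, with an interval calculated across transformants and no resolved difference among the green tags. Equivalently, enrichment above an even distribution is halved. This is a difference between tags under these imaging conditions, and does not establish which best matches untagged Hsp104.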